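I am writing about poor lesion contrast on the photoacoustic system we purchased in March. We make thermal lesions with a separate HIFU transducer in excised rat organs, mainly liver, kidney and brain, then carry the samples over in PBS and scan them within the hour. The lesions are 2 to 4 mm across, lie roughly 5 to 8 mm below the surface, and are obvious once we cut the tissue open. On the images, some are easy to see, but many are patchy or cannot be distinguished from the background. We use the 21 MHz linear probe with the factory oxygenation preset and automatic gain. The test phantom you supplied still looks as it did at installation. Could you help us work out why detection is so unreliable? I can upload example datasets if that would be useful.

The likeliest cause is the oxygenation preset. It fits the signal to oxygenated and deoxygenated haemoglobin, whereas coagulation produces methaemoglobin, denatured protein and increased scattering. Oxygenation also drifts after excision, and automatic gain obscures comparisons. Your unchanged phantom makes a hardware fault unlikely.

Please switch to single-wavelength images with fixed gain. Run a spectral sweep on one lesion and choose the best contrast against adjacent tissue, starting around 720 to 760 nm.

The next suspect is depth. Both light and 21 MHz sound attenuate substantially over 5 to 8 mm, especially in liver. This probe also emphasises the edges of millimetre-sized targets, so patchy interiors are expected. Place the lesion side uppermost, or try a lower-frequency probe.

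Finally, blood content varies between organs and falls in PBS. Transport samples moist but unsubmerged, scan at a consistent delay, and use degassed coupling medium. Bright B-mode spots with shadowing suggest HIFU bubbles, which call for lower power.

For the quickest check, scan one liver lesion intact with manual settings, then bisect it and scan the cut face. If it appears in both, the settings were responsible. If it appears only when exposed, depth is limiting. If neither works, intrinsic contrast is weak, and registered scans before and after HIFU are your best fallback.

Please do upload one good and one poor dataset, including the individual wavelength and B-mode images.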